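Living systems keep clearing away the traces of what has happened to them, so a late observer may find nothing. The antioxidant tempol lowers a protein damage marker in inflamed mouse skin within thirty minutes. A day later the marker is back, possibly because newly damaged proteins accumulate once the drug has gone.

Or take the enzyme that unwinds DNA in worm embryos. If it assembles but cannot start work, you can see it on chromosomes as replication should begin. By mitosis it may have vanished, perhaps being less stable. In both cases, "no longer" gets read as "never".

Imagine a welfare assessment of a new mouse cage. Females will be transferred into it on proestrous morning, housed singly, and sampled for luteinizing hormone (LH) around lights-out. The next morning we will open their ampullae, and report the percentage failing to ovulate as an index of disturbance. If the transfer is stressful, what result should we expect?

We may well see flat LH and empty ampullae, but our percentage could exceed the true failure rate. The morning dissection is our day-old skin sample, and oocytes, like that enzyme, occupy the inspected site only temporarily. After experimental stress, a variable minority of mice without a detected surge have oocytes further down, apparently from early ovulation. Whether a cage transfer does this needs checking.

Fortunately, oocytes travel somewhere we can search, so we needn't begin by changing the hour. Never score ovulation as absent from evening LH and the ampulla alone. Take both oviducts intact, 16 to 17 hours after the expected peak, and dissect their whole length if the ampullae are empty. Write down where the oocytes are and how many, and report mice with downstream oocytes separately from those with none.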